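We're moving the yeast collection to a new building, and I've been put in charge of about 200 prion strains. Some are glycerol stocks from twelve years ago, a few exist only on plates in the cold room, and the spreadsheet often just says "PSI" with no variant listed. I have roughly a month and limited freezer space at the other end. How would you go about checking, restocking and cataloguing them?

Freeze first and characterize afterward, starting with the plate-only strains. Patch onto YPD, keeping selection for plasmids, and freeze a sweep of cells in 15 to 20% glycerol at −80°C, since a single colony could have lost the prion. Old glycerols are usually fine, so scrape them without thawing.

In weeks two and three, check markers and score color on quarter-strength YPD and growth without adenine, where reporters allow, beside strong, weak and [psi−] controls. Confirm curing on 3 mM guanidine using copies only, and save SDD-AGE for important or ambiguous strains.

Record ID, position, genotype, source, [PIN+] status if known, and a photograph. Write "variant unknown" rather than guessing.

Two sets fit in six boxes. Move them separately on dry ice, and keep the originals until you've confirmed revival.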